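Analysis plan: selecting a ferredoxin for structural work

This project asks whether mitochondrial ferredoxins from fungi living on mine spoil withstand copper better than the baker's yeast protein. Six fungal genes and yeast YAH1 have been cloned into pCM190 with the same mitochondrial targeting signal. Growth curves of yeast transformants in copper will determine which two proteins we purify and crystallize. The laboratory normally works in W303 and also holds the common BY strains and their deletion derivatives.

Rank the ferredoxins in BY4741, with its antioxidant genes left intact. Its defect in the respiratory regulator Hap1 allows added ferredoxin to improve growth in copper, by up to roughly twofold. In W303, good and poor candidates could all resemble empty vector, and we would be choosing proteins for crystallization from noise. A sod2 deletion could mislead us further by making ferredoxin production harmful.

The evidence for this host dependence is narrow, so we will begin by comparing YAH1 with empty vector in both backgrounds. Ranking will proceed once that control shows protection.

Cultures will start at OD600 0.1 in supplemented yeast nitrogen base with 2% glucose and no doxycycline, at 30°C, with and without a copper dose that slows the vector control. Over at least three independent experiments, we will estimate the gain in ln(2)/doubling time and scale it by expression measured with qRT-PCR.

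The leading candidates will be compared with Yah1 for iron-55 retention under copper before two are selected. Loss of protection after restoring HAP1 will not disqualify a candidate.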